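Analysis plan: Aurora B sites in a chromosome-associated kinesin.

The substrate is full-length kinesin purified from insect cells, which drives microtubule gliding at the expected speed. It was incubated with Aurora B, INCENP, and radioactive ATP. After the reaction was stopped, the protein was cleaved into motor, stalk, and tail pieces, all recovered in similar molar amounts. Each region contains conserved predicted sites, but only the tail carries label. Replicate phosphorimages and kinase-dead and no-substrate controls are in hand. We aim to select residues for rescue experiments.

We will take the distribution of label at face value and advance the tail. For each piece, we will subtract the signal at the matching position in the kinase-dead lane, divide by the moles recovered, and check agreement across replicates.

An unlabeled motor would remain unresolved if it had met the kinase as an isolated bacterial fragment. Such fragments can misfold and conceal sites, which is the reason for retesting them as shorter, nested constructs. In this experiment, phosphorylation took place on an intact, motile kinesin, and the pieces were generated afterward. Their folding after cleavage cannot have affected where the phosphate went. No additional motor or stalk constructs are therefore planned.

Tail sites will be identified by mass spectrometry and verified by alanine substitution in the full-length protein. We will also look for them in kinesin isolated from mitotic cells. Every verified, conserved site will be tested as alanine and glutamate versions in a null background, with wild-type and no-transgene groups defining the range of rescue.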